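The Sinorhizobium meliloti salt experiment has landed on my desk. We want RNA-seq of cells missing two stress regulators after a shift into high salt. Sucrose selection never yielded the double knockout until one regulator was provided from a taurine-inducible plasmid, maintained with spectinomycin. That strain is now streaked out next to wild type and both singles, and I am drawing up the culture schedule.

Colonies on sucrose reflect which crossovers happened and which cells grew well, so the missing knockout may be perfectly viable. Merely withholding taurine could leave enough regulator to blur the transcript differences. I will first schedule several days of transfers without spectinomycin or taurine and screen for plasmid loss, checking by PCR. I want genomes from the parent and from both sides of curing. Any stray mutation gets complemented and separately recreated in the parent. If a healthy, unsuppressed null emerges, I will harvest it and the controls without drug or inducer. Otherwise, I will deplete.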